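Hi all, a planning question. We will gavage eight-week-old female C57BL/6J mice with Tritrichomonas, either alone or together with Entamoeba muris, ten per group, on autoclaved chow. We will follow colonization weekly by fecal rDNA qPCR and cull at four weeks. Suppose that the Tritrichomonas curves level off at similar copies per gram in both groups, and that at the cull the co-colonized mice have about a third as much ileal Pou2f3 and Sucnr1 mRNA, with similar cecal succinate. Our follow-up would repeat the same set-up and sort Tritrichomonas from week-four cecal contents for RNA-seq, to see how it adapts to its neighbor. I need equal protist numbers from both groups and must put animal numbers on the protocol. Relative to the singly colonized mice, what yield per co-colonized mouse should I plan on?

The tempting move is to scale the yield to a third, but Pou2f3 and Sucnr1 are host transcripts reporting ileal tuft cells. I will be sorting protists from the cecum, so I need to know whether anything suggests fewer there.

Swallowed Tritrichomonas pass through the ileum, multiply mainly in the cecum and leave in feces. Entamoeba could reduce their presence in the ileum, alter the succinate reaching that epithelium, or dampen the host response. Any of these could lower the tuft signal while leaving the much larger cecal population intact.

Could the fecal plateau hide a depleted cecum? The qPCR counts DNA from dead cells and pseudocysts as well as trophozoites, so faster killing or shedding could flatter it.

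Steady output shows that protists are still being produced, but it does not fix how many stay behind, for example in the mucus. Similar succinate is little help, because its concentration also depends on bacterial production and on removal. So I have no direct measurement of the cecal population, and I cannot tell from these readouts which of them follows it.

That had to be found experimentally by sampling the cecum, as it could not be predicted. With Entamoeba present, cecal Tritrichomonas can be lower despite unchanged fecal copies and succinate, and it is the ileal tuft signal that follows the cecal load. That association has been established only in a limited setting, but the setting closely matches this one. A reduced cecal population is therefore my leading explanation for the weaker response.

I would expect fewer protists per co-colonized mouse and put thirty on the protocol against ten singly colonized mice. This covers a yield as low as a third, which is a planning margin and not a measured ratio. At the first cull I would count live Tritrichomonas per whole cecum through the intended sorting gate, and use only as many mice in the follow-up as those counts require.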